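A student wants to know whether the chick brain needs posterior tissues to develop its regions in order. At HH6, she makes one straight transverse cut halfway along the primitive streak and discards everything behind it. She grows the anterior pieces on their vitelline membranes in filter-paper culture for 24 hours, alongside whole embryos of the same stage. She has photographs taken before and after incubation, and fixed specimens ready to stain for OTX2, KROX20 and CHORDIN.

**Question 1. When can marker order in an anterior explant mislead, and does that apply here?**

It can mislead when the node and streak have been cut out lengthwise, leaving a slot between the halves of the neural plate. Under loose confinement, those halves fold separately, collide and protrude backwards into the gap, often carrying OTX2 behind KROX20. Such explants need their edges pushed together and a close barrier burned all around them.

This student's only cut runs across the streak, well behind the node. The prospective brain remains joined along its midline, and there is no slot for it to enter. Her ordinary culture is suitable, and she can read marker order directly.

**Question 2. How should she score the specimens?**

She should first stain the pieces and whole embryos together under identical conditions. Next, she should orient each specimen using its photographs and code the images so that the scorer is not told the group. For each, she records whether OTX2, marking forebrain and midbrain, and KROX20, marking hindbrain, are present. Where both appear, she records which lies in front and measures the domain lengths along the axis. Finally, she compares the groups, counting each embryo once and reporting damaged or arrested specimens. She should also count somites where possible, because delayed development can make KROX20 weak or absent. CHORDIN staining is expected, since she kept the node and head process.

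**Question 3. What could she conclude if OTX2 lies ahead of KROX20 in both groups?**

She could conclude that the discarded posterior tissue is unnecessary for this coarse order from HH6 onwards, over the period cultured. The result would not exclude an earlier contribution from that tissue or an effect on finer patterning. It would say nothing about a requirement for the node, which was present in every specimen.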